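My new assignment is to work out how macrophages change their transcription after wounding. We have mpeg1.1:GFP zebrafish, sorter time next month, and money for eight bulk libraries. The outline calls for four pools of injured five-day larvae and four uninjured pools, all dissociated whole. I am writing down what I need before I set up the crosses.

Above all, I need a second reason to call these cells macrophages. The green population will include metaphocytes, dendritic-like cells, NK-like cells and neutrophils, all making their own *mpeg1.1*. No GFP or autofluorescence threshold resolves that. If wounding shifts their proportions, I could mistake the shift for gene induction.

So the cross should bring in red *mfap4*, preferably with a separate neutrophil label to gate out. I won't use *irg1/acod1*, because an activation marker could miss roughly half the responding macrophages.

Can I trust double positives? That is only a reasonable expectation until I pilot it. I will run qPCR on them beside GFP-only and all green cells, looking for reduced *cldnh*, *spock3*, *gata3* and *mpx*. Dendritic-like cells could share the red reporter, so *spock3* gets particular attention. I will also count leftover contaminants in situ and look for macrophage subsets among the rejected cells before locking the gates.

Should no reporter pass, I will ask for single-cell sequencing and sum the macrophage counts within each pool.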